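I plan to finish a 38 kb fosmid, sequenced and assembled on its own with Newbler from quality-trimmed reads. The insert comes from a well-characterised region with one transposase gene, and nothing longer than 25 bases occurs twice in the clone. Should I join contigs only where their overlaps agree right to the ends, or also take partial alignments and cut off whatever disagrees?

A pass-or-fail rule does harm when some true cases cannot satisfy it, as when a protein database search allowing two uncut sites never scores the long peptides of a hurried digest. In Newbler assemblies, the casualties are repeat contigs. Built from several loci, they can end in sequence from only one, so their real joins elsewhere look faulty.

That requires several loci among the reads. Your transposase may have relatives in its native genome, but the assembler sees only one copy, with one pair of flanks. There is no second neighbourhood to supply a foreign tip.

Take your first option. Require end-to-end agreement, merge with each overlap counted once, and remap the reads as you normally would.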